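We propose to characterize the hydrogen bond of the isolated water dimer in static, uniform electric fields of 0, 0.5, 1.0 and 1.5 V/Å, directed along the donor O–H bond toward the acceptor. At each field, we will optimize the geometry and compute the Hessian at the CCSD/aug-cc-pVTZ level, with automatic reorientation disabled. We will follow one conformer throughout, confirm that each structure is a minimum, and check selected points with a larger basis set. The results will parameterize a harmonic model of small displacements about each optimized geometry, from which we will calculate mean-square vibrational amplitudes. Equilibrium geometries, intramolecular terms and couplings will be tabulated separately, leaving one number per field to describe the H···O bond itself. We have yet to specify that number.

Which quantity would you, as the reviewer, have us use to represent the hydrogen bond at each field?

The number will sit in a harmonic model whose couplings are tabulated separately, and that largely determines what it must be. A binding energy or electron density descriptor supplies no curvature, the bond length is already recorded, and a normal mode frequency mixes masses with several motions. The real candidates are the diagonal H···O force constant and the relaxed constant obtained from the inverse Hessian.

The relaxed constant is attractive for comparing bonds because it does not depend on how the other coordinates are chosen. However, it already includes their relaxation through the couplings. Inserting it beside those same couplings would count the softening twice and overstate the amplitudes. The diagonal element reproduces the computed Hessian, and its dependence on coordinates is harmless if the definitions stay fixed.

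The strongest field raises the possibility of electrons escaping into diffuse functions. It is about 0.03 atomic units, against roughly 0.05 to suppress the barrier for an ionization energy near 12 eV. I therefore expect a usable metastable state, and the planned larger basis check should reveal trouble.

Orientation matters more. A dipole of about 3 debye in a field of 1 V/Å has an alignment energy near 0.6 eV, roughly three times the hydrogen bond energy and over twenty times the thermal energy at room temperature. Two free rotations thus become librations, plausibly at tens to hundreds of wavenumbers, where they can mix with the intermolecular vibrations. Projecting them out as usual risks distorting the amplitudes. Moreover, the total dipole need not lie along the donor O–H bond, so holding that bond along the field can leave a torque. Disabling automatic reorientation does not prevent the dimer from turning during optimization.

I would have the authors use the diagonal, unrelaxed force constant for the H···O distance, taken from the Hessian in the same complete, nonredundant coordinates as their other terms. I am confident of that choice, with two precautions. At nonzero field, they should retain the two tilt angles alongside the twelve internal coordinates unless the orientation is deliberately fixed. They should also state whether the O–H alignment is a starting geometry or a maintained constraint, since in the latter case the minima and amplitudes describe a constrained dimer.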